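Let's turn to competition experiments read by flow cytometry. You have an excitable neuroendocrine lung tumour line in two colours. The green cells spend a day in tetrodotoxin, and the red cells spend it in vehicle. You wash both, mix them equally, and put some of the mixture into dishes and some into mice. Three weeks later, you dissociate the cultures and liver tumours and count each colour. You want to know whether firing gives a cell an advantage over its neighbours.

A quick reading of that ratio could get the direction wrong. If green wins, you will say that silence helps tumours. But green stopped being blocked when you washed it. Like neurons, these cells appear to compensate for silence, so you may have entered a hyperactive competitor in the race. Mixing and injecting faster just moves the rebound into the mouse.

What you need above all is inhibition that lasts as long as the competition.

Begin with separate dishes given vehicle, uninterrupted 1 µM tetrodotoxin, or one day of toxin and a wash. Count colonies, because a short viability test can miss everything. You would expect a fall with uninterrupted block and a rise after washing, while non-excitable cells should ignore both. Sample phospho-CREB, an activity marker, at baseline, under block and at several times after release. Add calcium imaging or patch clamp if you can.

Now, how do you silence only one colour, and do it without poisoning a mouse? Give the green cells PSAM4-GlyR, a chloride channel opened by uPSEM817, plus luciferase to follow their growth. Check that the ligand really stops firing, since the chloride gradient decides that. Make a second mixture whose green cells lack the channel, and test each mixture with ligand and vehicle.

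After intrasplenic injection, dose at 0.3 mg/kg intraperitoneally, five days a week. Check withdrawal too, and narrow the gaps if activity overshoots. Start on day three for outgrowth, or at injection for seeding. Divide the final green-to-red ratio by the starting ratio. If ligand lowers that value only when green carries the channel, firing confers an advantage.

Run a pilot, because the animal evidence is slim. The rebound itself is inferred, and we don't know how long it lasts, so you cannot simply wait it out. Recheck whenever you change the blocker, exposure or tumour type.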